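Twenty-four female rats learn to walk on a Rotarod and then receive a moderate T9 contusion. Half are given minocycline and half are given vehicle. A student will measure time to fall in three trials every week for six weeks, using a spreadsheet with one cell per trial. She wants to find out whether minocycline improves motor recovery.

**1. The usual rule gives 0 s to any rat that does not stay on. What is its flaw?**

It confuses inability with refusal. Despite training, a third to a half of injured rats may not try. Their zeros inflate variance and shrink group differences. Deleting all zeros would instead exaggerate recovery.

**2. What should she record?**

Blinded, she should note whether each rat attempted, then its latency, and film the trial. She should define an attempt beforehand as forepaw grasping with effort to stay on, which a T9 lesion spares. Trying but failing immediately earns 0 s. A rat that does not try gets checks for pain, illness and cage-lid grip, and two rested retries. Continued refusal leaves latency blank. As this criterion is unvalidated, a second blinded rater should check the videos.

**3. Which analysis should she specify in advance?**

She should average attempted trials, including inability zeros, treat sessions without attempts as missing, and report refusals by group and week. Since refusal may reflect impairment, she should rerun the comparison with refusals as zeros and say whether the conclusion changes.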